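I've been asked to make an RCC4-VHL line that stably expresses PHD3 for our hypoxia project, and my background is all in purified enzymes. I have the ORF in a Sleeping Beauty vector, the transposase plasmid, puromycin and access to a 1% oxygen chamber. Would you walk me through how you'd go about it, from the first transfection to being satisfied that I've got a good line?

I'd make a selected pool alongside an empty-vector pool, which takes about a month.

1. Check for mycoplasma and confirm that your vector carries puromycin resistance. RCC4-VHL usually already carries G418 resistance to maintain VHL. A small tag on PHD3 will help distinguish it from the endogenous protein.
2. Test 0.25 to 4 µg/ml puromycin on parental cells, choosing the lowest dose that kills everything within four days.
3. Transfect six-well cultures at 70 to 80% confluence with about 1.9 µg transposon and 0.1 µg SB100X plasmid, using a lipid reagent. Include untransfected, no-transposase and GFP wells. If delivery is poor, electroporate.
4. After 48 hours, split into puromycin. Refresh it every two or three days for 10 to 14 days, until the no-transposase cells are essentially gone.
5. Expand and freeze early vials.
6. Blot for PHD3, about 27 kDa, and any tag, in normoxia and after 4 and 24 hours at 1% oxygen. Hypoxia strongly induces endogenous PHD3, so normoxia shows the transgene best.
7. Blot for VHL, HIF-1α and HIF-2α, and measure a target such as CA9. Lyse immediately, because HIF decays within minutes of reoxygenation.

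I'd be satisfied with full-length transgenic protein over five to ten passages, retained VHL, low normoxic HIF and reproducibly lower HIF-2α or target induction than in the empty-vector pool. Hypoxic HIF may fall only modestly, since oxygen limits the enzyme. Don't reject a line just because total PHD3 isn't raised. HIF drives the endogenous gene, so an active transgene may reduce that contribution, which you can check by qPCR with UTR primers.

Pick clones only if immunofluorescence shows patchy expression, and go inducible if expression fades. Catalytically inactive H196A makes a useful control.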